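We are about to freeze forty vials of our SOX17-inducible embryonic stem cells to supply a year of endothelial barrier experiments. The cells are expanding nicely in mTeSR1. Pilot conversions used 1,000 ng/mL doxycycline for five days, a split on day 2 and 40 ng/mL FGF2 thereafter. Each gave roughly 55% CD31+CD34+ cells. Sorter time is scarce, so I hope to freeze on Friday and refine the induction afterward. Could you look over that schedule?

Postpone the large freeze until you have tried growing the cells in albumin-free E8. Your induction is already adequate, so further dosing is unlikely to help much. Expansion in mTeSR1, however, can cost roughly 30 percentage points of purity, for reasons that remain unclear.

1. Freeze a few backup vials now, and divide the remaining culture between E8 and mTeSR1.
2. Carry both through three passages. That number is a practical starting point, as nobody has established the minimum.
3. Convert them together in Advanced DMEM/F12 with GlutaMAX and ascorbic acid, keeping your doxycycline, lower-density day 2 split and FGF2 identical.
4. Stain for CD31 with CD34, and for VE-cadherin, on matching days from 5 to 8. Include controls that omit doxycycline or FGF2.
5. If E8 gives better purity on repeat runs, make the forty vials from the adapted culture.

Purity near 90% is plausible and could spare you the sorter. Support for this is limited to a single line and laboratory, so let your own comparison decide what you bank.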